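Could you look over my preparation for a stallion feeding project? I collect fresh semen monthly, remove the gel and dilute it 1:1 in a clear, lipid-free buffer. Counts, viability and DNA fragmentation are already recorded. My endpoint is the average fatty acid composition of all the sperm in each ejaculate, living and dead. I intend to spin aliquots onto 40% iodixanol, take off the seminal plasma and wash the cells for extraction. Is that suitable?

Spinning onto a dense cushion is the standard way to gather sperm, and its weakness is that it hardly sorts them. Dead and DNA-fragmented cells float on 40% iodixanol along with healthy ones. That matters when you want intact sperm for breeding, in which case you would load at 30% between 40% and 20% layers and keep the upper interface.

Your endpoint, however, covers all sperm, living and dead. You have no unwanted sperm population, and selecting one would bias the average. Go ahead with your plan.

1. Count the diluted aliquot and layer it over 2 ml of 40% iodixanol, made from two parts 60% stock and one part isotonic buffer.
2. Spin at 1,000 × g for 20 minutes.
3. Draw off the supernatant, checking that few sperm remain in it.
4. Take the entire band, plus any pellet, since a few percent of sperm may cross the cushion.
5. Wash, recount and extract.

Calculate recovery as final volume times concentration, divided by sperm loaded. Consistently high recovery supports treating the extracts as representative.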